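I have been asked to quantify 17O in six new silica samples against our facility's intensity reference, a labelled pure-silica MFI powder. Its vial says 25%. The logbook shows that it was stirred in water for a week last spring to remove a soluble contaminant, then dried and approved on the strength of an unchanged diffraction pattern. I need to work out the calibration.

I can't trust that 25%. Hydrophobic zeolites still swap framework oxygen with liquid water, even without detectable silanols, and diffraction would miss it. A stirred week might have removed about a third of the label, though that guess comes from uptake behaviour. Using the vial's value would then inflate all six results by about half.

I'll recalibrate first against a known standard that has never been wet, using dry powders and short-flip-angle 17O MAS. The true enrichment is the standard's enrichment multiplied by the ratio of intensities per milligram, reference over standard.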